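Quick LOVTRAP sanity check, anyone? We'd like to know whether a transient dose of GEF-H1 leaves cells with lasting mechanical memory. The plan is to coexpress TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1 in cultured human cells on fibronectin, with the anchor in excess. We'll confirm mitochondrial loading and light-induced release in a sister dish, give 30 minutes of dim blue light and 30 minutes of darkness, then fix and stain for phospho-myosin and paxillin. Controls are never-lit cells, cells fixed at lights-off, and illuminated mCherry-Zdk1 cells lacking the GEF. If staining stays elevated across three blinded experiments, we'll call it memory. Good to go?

Blue light can stress cells as well as open LOV2, but the illuminated cells lacking GEF cover that, along with any effect of loading mitochondria with the anchor. Fibronectin promotes adhesions and contractility, but does so in every group. Dark leakage is limited by excess anchor and represented in the never-lit cells. Wild-type LOV2 recovers on a timescale of about a minute, so the anchor should be ready to bind again early in the dark period.

The cargo, however, has binding partners of its own. Besides activating RhoA, GEF-H1 binds microtubules, and nothing in the description says that this ability has been removed. Thirty minutes of release gives it time to settle onto a large competing surface. Its return would then depend on how quickly it leaves microtubules, however fast LOV2 resets. Microtubule-bound GEF-H1 is largely inhibited, but it becomes active when those microtubules depolymerize, so this pool could keep feeding RhoA well after lights-off.

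That is a risk to the central claim, because elevated phospho-myosin and paxillin would look the same whether the cell remembered a finished dose or was still receiving one. The sister dish establishes loading and release, but not recapture. The lights-off sample shows the initial response, and mCherry-Zdk1 alone has no microtubule-binding domain to delay its return. Three blinded experiments would simply reproduce the ambiguity.

Before starting, extend the sister-dish imaging through the full 30 minutes of light and 30 minutes of darkness, using only mCherry excitation during recovery, and measure the signal outside mitochondria. If it returns to its starting level within a few minutes, proceed as planned and read persistent staining as memory on this timescale. If it lingers, switch to a GEF-H1 variant deficient in microtubule binding, and make the memory claim only once that construct shows prompt recapture in the same test.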